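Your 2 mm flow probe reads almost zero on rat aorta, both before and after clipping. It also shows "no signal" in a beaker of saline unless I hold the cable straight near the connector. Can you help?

It sounds like a broken wire or solder joint where the cable enters the connector. A signal that depends on cable position in saline points to an electrical fault, and that would also explain the near-zero readings on the aorta. The probe most likely needs repair or replacement, so don't use those readings to judge your clips.

To confirm it, unplug the probe, check for bent, dirty or damp pins, and reseat it, bypassing any extension cable. Put the head in a plastic beaker of saline, dislodge any bubbles, and keep it still while gently moving the cable near the connector. Then try a good probe on the same meter channel, or this probe on another meter. If the dropout follows the probe, that settles it. If a good probe also drops out, suspect the socket or extension. Zero flow in still saline is normal, so watch the signal quality indicator.

For a repair or replacement, send the manufacturer's service team the serial number, meter model and a short video of the dropout, and ask about warranty cover and a loan probe. Avoid opening or resoldering the connector, since it may hold calibration electronics. Taping the cable straight is fine for a bench test, but I wouldn't commit an animal to it.

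With a working probe, clear the fat from a short length of aorta, fill the window with ultrasound gel without trapping air, and keep the vessel straight and uncompressed. Check that the probe size suits the vessel, as a 2 mm probe can be roomy on the lower aorta and needs plenty of gel. You should see good signal quality and a pulsatile trace before clipping. If you're using the customary 0.20 to 0.23 mm clip for reduced uterine perfusion in pregnant rats, expect very low distal flow afterward even with a good probe, because that gap nearly occludes the aorta at placement.

If surgery can't wait, check the clip gaps with a feeler gauge and use Doppler ultrasound or the fall in femoral pressure to confirm the constriction, noting that flow wasn't measured directly in those animals.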